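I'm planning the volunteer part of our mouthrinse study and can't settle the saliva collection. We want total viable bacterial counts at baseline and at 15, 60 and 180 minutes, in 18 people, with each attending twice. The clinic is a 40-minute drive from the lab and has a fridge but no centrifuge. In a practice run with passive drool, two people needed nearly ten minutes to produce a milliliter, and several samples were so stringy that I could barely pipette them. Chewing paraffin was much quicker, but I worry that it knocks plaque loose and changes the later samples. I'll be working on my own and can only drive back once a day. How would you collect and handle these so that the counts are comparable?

I'd use a timed rinse, with 5 mL of sterile saline swished for 30 seconds. It's quick, pipettes easily and disturbs plaque less than chewing. It washes out some mouthrinse, so keep the schedule identical at both visits. If you need counts per milliliter of actual saliva, collect 0.5 mL by spitting instead.

- Immediately mix each sample with an equal volume of validated neutralizer, or killing continues in transit.
- Refrigerate, transport on cold packs and plate in collection order, ideally within six hours. Pilot that delay against immediate plating.
- Vortex with sterile glass beads for 30 seconds, use wide-bore tips, and record volumes to calculate CFU per rinse.
- Book about three people per morning, staggered by 20 minutes, with matching appointment times and eating and brushing restrictions at both visits.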